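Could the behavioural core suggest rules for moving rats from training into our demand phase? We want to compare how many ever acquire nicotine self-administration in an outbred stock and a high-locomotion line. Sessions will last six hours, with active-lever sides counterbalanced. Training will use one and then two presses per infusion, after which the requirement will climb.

Side bias is the usual worry, and your counterbalancing answers it.

The larger risk lies in using an early checkpoint to decide what a subject can ever do, since stragglers are then entered as failures. Certain mouse marrow progenitors look unproductive at the customary one-week harvest, although their dendritic cell output peaks after the second week.

Your checkpoint is the end of training. Some rats with substantial intake favour the active lever only later, probably because cheap infusions demand little accuracy. Removing them would undercount whichever line discriminates more slowly.

We suggest concurrent saline groups for both lines, with identical cues. Set the intake threshold at their mean + t × SD/√n, the upper 95% confidence limit, over rolling three-session windows. Advance every patent rat above it, with or without a 2:1 lever preference. Those first reaching 2:1 in a prespecified escalation window count as late acquirers, while those that never do remain non-acquirers.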